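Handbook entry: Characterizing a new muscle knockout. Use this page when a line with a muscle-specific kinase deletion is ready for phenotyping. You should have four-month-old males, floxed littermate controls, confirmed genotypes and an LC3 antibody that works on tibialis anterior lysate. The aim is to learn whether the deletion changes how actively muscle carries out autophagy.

1. Pilot fed controls first, giving intraperitoneal colchicine (0.4 mg/kg) or vehicle at 0 and 24 hours and harvesting at 48. Untreated LC3-II confounds production with disposal. Blocking disposal usually raises it without fasting, though not in every laboratory.
2. If the rise is clear, run both genotypes fed, with and without drug. Set numbers from the pilot's variance, because five per group detects only large effects.
3. Never escalate a disappointing dose, because 0.6 mg/kg can be lethal.
4. Add matching groups fasted during treatment if the pilot fails or you want induced flux, because fasting stimulates autophagy. Get explicit approval, supply water, monitor closely and pilot the shortest effective fast, since 48 hours can cost about 20% of body weight.
5. Blot the genotypes together and normalize to a loading control so that bands are comparable.
6. Calculate flux as the colchicine mean minus the vehicle mean. Test the genotype-by-colchicine interaction within each diet, since this compares the rises.
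7. Record basal flux as unresolved if fed controls accumulate nothing, because the positive control has failed.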